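To estimate how much manganese a hydroponic crop absorbs, growers measure how much leaves the nutrient solution. Yet much of it may never reach the plants, possibly because it precipitates or microbes oxidise it. Disappearance therefore overstates uptake, which has to be found by analysing the tissues.

Biochemists measure ATP binding by extracting nucleotide from a protein incubated with it. The purified protein may already carry some, probably from the bacteria that made it. A protein-free blank misses this, so they must also extract protein that received no ATP. Each method assigns a whole quantity to one process when a second also contributes.

Consider a case from cell biology.

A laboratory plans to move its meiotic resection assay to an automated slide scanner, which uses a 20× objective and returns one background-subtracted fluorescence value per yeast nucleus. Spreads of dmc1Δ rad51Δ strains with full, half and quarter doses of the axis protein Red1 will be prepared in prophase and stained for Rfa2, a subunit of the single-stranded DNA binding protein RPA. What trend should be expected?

One value per nucleus pools RPA wherever it lies. RPA on resected DNA corresponds to manganese inside the plant. The remainder includes large clumps in DAPI-poor regions, found even in rad50S cells, whose breaks go unresected. Bare glass, like the protein-free blank, contains none. Clumps are known to be more frequent at lower Red1, so expect readings to rise as dosage falls, probably by more than resection warrants. Quarter-dose cells really do resect further, which makes the inflated trend convincing.

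Whole-nucleus Rfa2 is thus no safe measure of resection. Nor can a control simply be subtracted, as it is for ATP, since clump signal may differ between strains. Reimage at high resolution, including rad50S at every dosage. Score clumps in at least 100 nuclei per strain, and measure chromosomal foci and tracks outside them, which should bring rad50S near baseline. Establish tract length by hotspot Southern blot.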